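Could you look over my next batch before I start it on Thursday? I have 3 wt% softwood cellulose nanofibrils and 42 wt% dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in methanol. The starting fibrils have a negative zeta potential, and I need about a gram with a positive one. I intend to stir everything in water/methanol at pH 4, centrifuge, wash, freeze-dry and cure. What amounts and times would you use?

Change to pH 8. At pH 4, your wash can remove nearly all the silane, probably because it has barely condensed.

Stir 33 g of suspension with 133 mL methanol for 30 minutes. Separately, stir 83 mL of silane stock in 333 mL water at pH 8 for two hours. Combine them, recheck the pH, and stir unheated for 24 hours. Centrifuge, wash with water, freeze-dry, and cure at 110 °C for one to three hours. Expect some aggregates, and confirm that an ethanol-washed portion has a positive zeta potential.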